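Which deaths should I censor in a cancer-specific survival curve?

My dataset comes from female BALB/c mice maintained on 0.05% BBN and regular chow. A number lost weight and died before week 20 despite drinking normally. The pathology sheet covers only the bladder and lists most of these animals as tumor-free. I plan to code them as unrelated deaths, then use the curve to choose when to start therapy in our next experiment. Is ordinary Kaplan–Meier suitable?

Fix the coding first, or you may schedule therapy too late. Those mice most likely died of invasive renal pelvic or ureteral carcinoma. In chow-fed BALB/c females, it affects roughly 85–90% of evaluable animals by weeks 17–20, while bladder cancer is uncommon. Other diets can change that pattern.

Have both kidneys and full-length ureters sectioned, and count wasting deaths with invasive tumors as probable cancer events. The evidence for this attribution is limited, so where tissue is missing, mark the cause unknown and plot those deaths first censored, then as events.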